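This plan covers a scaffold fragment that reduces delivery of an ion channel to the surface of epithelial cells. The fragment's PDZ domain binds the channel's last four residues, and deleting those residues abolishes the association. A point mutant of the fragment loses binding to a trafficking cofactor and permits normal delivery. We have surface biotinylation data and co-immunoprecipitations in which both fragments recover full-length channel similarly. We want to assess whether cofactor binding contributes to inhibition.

Use the full-length channel pull-down as the binding control. That control can mislead when an inhibitor holds its target at several sites, because one contact can cover for another. Here association depends on a single short motif, so recovering the channel shows that the relevant contact survives.

We will compare channel recovery relative to precipitated fragment, confirm similar inputs, and normalize surface channel to total channel. If the pattern holds across replicates, we will report that it supports a role for cofactor binding in inhibition, without claiming unchanged affinity.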